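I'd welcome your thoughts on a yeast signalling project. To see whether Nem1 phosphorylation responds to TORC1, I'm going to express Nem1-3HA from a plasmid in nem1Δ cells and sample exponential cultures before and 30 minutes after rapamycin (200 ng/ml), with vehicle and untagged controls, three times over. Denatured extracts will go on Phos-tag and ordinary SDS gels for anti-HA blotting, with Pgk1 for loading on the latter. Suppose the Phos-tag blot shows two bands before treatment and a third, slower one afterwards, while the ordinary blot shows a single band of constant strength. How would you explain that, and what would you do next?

The likeliest explanation is that Nem1 already exists in two phosphorylation states and that TORC1 inhibition causes some of it to gain further phosphate. I would confirm that with phosphatase treatment and then map the site.

Phos-tag slows phosphorylated proteins, separating forms that run together on an ordinary gel. The single, constant band on the ordinary blot argues against altered abundance, cleavage or a bulky modification such as ubiquitin. Your vehicle and untagged controls will tie the new band to rapamycin and to Nem1. Because phosphorylation rises when TORC1 is inhibited, the effect is presumably indirect, through a kinase that TORC1 restrains or a phosphatase that it sustains.

Immunoprecipitate Nem1-3HA and treat it with lambda phosphatase, with and without inhibitors. The slower bands should collapse into the fastest form only with active enzyme. Then compare treated and untreated samples by mass spectrometry and mutate candidate residues to alanine. A mutant that loses the third band will let you test whether this phosphorylation affects Pah1 dephosphorylation and triacylglycerol accumulation.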